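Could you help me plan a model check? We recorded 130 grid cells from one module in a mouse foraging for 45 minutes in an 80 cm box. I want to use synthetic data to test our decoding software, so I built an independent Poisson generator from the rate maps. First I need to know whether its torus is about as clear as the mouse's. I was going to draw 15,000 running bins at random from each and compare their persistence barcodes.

Add a second selection rule before comparing anything. In rats, random bins largely hide the recorded torus but favor the Poisson one, while the most active bins do the reverse. Your generator could look too clean simply because of the draw.

1. From each dataset's running periods, take your 15,000 random vectors and also the 15,000 with the highest mean activity.

2. Build a control generator. Sum cosines at your spike spectra's peak frequencies, rectify the sum, scale it to average one, and multiply every cell's rate by it. Sample this both ways too. It should follow the recording if shared rhythms are what make active bins reliable.

3. Reduce every subset to six principal components and then to 1,200 points by density. Compute persistent homology through H2, looking for two long H1 bars that coexist with one long H2 bar.

4. Repeat for about 20 simulations and draws, and report all three datasets under both rules.

The evidence for this reversal comes from a few rats, so let these runs tell you whether it occurs in your mouse and how large it is.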